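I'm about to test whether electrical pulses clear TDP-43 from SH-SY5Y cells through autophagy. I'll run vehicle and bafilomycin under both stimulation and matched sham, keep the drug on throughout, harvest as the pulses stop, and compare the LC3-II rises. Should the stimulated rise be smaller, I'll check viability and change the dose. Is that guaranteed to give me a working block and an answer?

No. Your comparison detects an unverified block but does not repair it. Stimulation can pull LC3-II in bafilomycin-treated SH-SY5Y cells down to about vehicle level, so your design is the right one. Once cell damage is excluded, a different dose is the first thing to try, and another autophagy blocker comes next. Either could fail, so repeat all four groups for each. Treat persistent TDP-43 loss as evidence against autophagy only when LC3-II rises clearly, and at least as much with pulses as with sham. Until then, report the route as unresolved.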